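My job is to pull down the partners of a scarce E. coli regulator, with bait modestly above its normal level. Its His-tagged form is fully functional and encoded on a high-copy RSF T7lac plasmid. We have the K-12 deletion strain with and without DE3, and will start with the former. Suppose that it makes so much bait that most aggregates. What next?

People would suspect the tag, but the tagged protein is known to work.

I notice instead that we dismissed the other strain as making nothing. A crippled system can still supply plenty when the requirement is small. In flies, a supposed null of the receptor Draper leaves some protein, probably enough to explain its mostly normal pruning of neurons.

My supposed null is a many-copy plasmid deprived of T7 polymerase. Writing it off could cost a week of needless subcloning.

On limited evidence, such plasmids can deliver more than native amounts in non-DE3 cells, adjustable with IPTG, perhaps through host polymerase. I will put mine into that strain, try 0, 3, 5, 10 and 15 µM IPTG, and immunoblot beside wild type with an antibody against the regulator. I will take the lowest dose giving enough bait, and use empty vector for the mock pull-down.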